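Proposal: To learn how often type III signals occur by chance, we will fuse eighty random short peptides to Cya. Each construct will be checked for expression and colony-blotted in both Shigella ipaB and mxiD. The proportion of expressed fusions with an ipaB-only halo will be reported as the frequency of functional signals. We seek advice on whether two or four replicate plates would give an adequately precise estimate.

Review: Many readers will worry that odd peptides could make cells leak, but the matched mxiD colonies guard against counting that as secretion. My concern is that the estimate equates the number detected with the number present. Where a method consistently passes over some real cases, repetition only makes an underestimate look more certain.

The colony blot does pass over some expressed fusions that are secreted in liquid, and no cause has been established. Your frequency is therefore liable to be low, making signals seem harder to evolve than they are. Random peptides may hide far fewer than a list of likely substrates does, so no borrowed correction factor will serve.

Keep two plates, and spend the savings on liquid cultures of every construct not scored positive. Fractionate both strains during exponential growth, concentrate supernatants some 25-fold over pellets, and detect Cya by immunoblot. Accept a result only if cAMP receptor protein stays cell-bound and ipaB exports IpaD.

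Take care not to swap an undercount for an overcount, as a highly expressed fusion can leave a trace in concentrated medium without that demonstrating a signal. Score the fraction released against secreted and non-secreted standards, add only clear ipaB-specific cases to the halo positives, and list unresolved constructs separately.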